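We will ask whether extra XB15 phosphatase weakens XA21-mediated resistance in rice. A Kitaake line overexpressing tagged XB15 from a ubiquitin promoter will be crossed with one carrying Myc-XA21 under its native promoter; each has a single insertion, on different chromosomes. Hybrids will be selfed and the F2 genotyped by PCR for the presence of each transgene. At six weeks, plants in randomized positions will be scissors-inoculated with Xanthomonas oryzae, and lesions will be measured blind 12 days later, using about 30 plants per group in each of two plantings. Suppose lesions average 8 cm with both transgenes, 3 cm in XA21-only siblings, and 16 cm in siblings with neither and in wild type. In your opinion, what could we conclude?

The informative comparison is 8 cm against 3 cm in siblings that share Myc-XA21. The Myc tag evidently leaves the receptor functional, and the matching 16 cm lesions in null siblings and wild type argue against a substantial background effect from transformation. Your PCR does not distinguish one XA21 copy from two, but the insertions are unlinked, so both groups should contain a similar mixture.

The XB15 construct could do more than supply phosphatase. Its tag or insertion site might affect resistance, or shared vector sequences might silence XA21. However, the two genes use different promoters, and nothing here suggests the considerable interference needed to nearly triple lesion length. A Myc blot and a second XB15 line would firm this up, but extra XB15 is the likeliest cause.

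Overexpression might also make leaves more susceptible regardless of XA21. Your F2 will contain XB15-only plants, which are worth scoring. Lesions near 16 cm, with leaf length to spare, would argue against a general effect. This bears on specificity, while the loss of resistance in XA21 plants stands either way.

I would conclude that overexpressing tagged XB15 partially weakens resistance in XA21 rice, supporting XB15 as a negative regulator. Protection falls from 13 cm of lesion prevented to 8 cm, so substantial resistance remains. Showing that this depends on phosphatase activity, or on direct dephosphorylation of XA21, would take further work, starting with a catalytically inactive XB15.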